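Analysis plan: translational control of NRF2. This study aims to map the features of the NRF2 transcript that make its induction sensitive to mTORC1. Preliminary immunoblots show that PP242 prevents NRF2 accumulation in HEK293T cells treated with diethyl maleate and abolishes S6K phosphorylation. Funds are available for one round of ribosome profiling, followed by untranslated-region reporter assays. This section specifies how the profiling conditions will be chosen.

Profiling will wait until mTORC1 sensitivity has been tested, since NRF2's instability does not guarantee it. PP242 can suppress induction in these cells while other mTOR interventions spare it, so profiling PP242 alone could map an unrelated drug action. Because the evidence is slight and inconsistent between laboratories, we will check with diethyl maleate.

Vehicle, PP242, Torin1, rapamycin (20–100 nM) and serum and amino acid starvation will each be tested with and without four hours of activator at constant oxygen. Torin1, the chemically independent active-site inhibitor, is the primary comparator. It will be titrated from 250 nM to match PP242's suppression of phospho-S6K and phospho-4E-BP1. The endpoint is normalized NRF2 in stimulated cells minus that in unstimulated cells, contrasted directly with the vehicle endpoint.

If both inhibitors prevent induction, we will seek confirmation by Raptor depletion and then profile with both. If only PP242 does, we will record a probable off-target effect and withdraw the mTORC1 mapping aim. Reduced translation under PP242 will not overturn that decision, because it cannot identify the responsible target.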